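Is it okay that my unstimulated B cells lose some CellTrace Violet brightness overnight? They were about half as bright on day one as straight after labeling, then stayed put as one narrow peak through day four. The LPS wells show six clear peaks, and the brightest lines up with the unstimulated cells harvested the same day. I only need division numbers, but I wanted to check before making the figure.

Yes, that's normal. CellTrace Violet usually dims over the first day without any division, as cells turn over short-lived labeled proteins. A narrow peak that then stays put is just what you want.

Use the unstimulated cells harvested the same day to define division zero. Your six LPS peaks are then the undivided cells and divisions one through five.

For the figure, overlay that control on the LPS histogram, gated on live singlets, and number the peaks 0 to 5. If you use proliferation modeling software, fix generation zero on the same control.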